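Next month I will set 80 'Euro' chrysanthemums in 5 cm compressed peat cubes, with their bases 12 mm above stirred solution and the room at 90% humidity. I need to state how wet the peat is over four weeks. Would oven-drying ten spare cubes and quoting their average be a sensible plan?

That average would hide large differences. Expect some cubes below 30% water just after transplanting, and roughly a fifth above 70%, with roots bundled across the gap. Look underneath without lifting, which can itself bundle roots, and group the cubes by whether they have no roots in solution, separate roots or a continuous wet bundle. Dry spares from each available group early and again after establishment. For your cubes, grams lost divided by 1.25 gives percent water by volume. Quote each group's moisture and frequency, with the time since transplanting.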